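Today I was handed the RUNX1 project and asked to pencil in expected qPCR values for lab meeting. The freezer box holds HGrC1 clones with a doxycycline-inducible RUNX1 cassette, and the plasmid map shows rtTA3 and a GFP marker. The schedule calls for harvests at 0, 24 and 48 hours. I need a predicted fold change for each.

The map only tells me half of what regulates this cassette, so I should start with how the host was made. HGrC1's immortalization left it expressing tTA, which turns on Tet promoters in drug-free medium. Doxycycline would simply pass that job to rtTA3.

I will pencil in roughly one at every harvest, with RUNX1 abundant throughout, and mark the flatness as an untested inference. To check, I will compare transgene Ct minus reference Ct in treated and untreated wells. Nothing gets labeled "uninduced" unless its expression is a small fraction of the treated level.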